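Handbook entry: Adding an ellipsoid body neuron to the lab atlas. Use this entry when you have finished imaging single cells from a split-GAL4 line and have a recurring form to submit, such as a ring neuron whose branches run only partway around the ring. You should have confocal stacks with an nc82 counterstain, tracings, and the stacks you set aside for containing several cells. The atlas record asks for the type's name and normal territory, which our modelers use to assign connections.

1. Find the neuron with an independent driver, preferably sharing neither hemidriver, using the same reporter and protocol. Electron microscopy from another genotype also serves. A line can apparently truncate its cells, so more bright examples from it could just repeat the defect.
2. Match cells by soma, tract and other arbors, because ring coverage is the feature in dispute.
3. Compare known types in your line, including those in crowded stacks, with the same types in other lines. Several types shortened only in yours implicate the line.
4. Divide each arbor's angular span by 360 degrees, and locate its ends against nc82. Variable ends that ignore anatomical boundaries are suspicious, although consistent ends prove little.
5. Record the independently confirmed extent, whether partial or full. Without confirmation, mark coverage as line-specific and possibly underestimated, and have both versions modeled, since missing branches understate connectivity.
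6. List the numbers of lines and cells. Call unusual single-line forms putative, and never name a type for shortness alone.

Nobody knows how common truncation is, so let these checks decide.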